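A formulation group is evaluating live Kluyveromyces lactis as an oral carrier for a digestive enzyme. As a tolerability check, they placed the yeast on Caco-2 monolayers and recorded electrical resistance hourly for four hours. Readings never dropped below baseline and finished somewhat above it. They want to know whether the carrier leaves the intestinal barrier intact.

Consider what lies between the electrodes. If settled yeast impede current, then approximately:

Measured change = epithelial change + yeast contribution.

One reading cannot determine two unknowns, and a positive total can conceal a negative epithelial term. The settling explanation is unproven, but live yeast do inflate Caco-2 resistance for about six hours, with no established correction. The evidence spans only three species, so this carrier needs a direct check.

That check requires a signal that reports passage across the monolayer. Lucifer Yellow travels between cells, so apply it apically at 1 mg/mL alongside the carrier. Record basal fluorescence, F, at 425 nm excitation and 540 nm emission. Subtracting the initial reading removes background, and dividing by a yeast-free control accounts for normal seepage:

Relative flux = 100 × [F(t) − F(0)] with yeast / [F(t) − F(0)] without yeast.

Because dye collects slowly, sample hourly through at least seven hours. A result reliably exceeding 100 reveals leakage, which implicates junctions if a cell-death assay shows intact cells. Until then, barrier integrity remains unknown.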